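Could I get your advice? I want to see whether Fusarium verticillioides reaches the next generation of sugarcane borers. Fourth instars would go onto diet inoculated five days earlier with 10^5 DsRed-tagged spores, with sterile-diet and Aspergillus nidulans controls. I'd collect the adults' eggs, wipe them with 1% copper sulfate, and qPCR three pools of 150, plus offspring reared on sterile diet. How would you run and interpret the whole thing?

The fungus has to persist through pupation, reach the eggs and then turn up in the larvae, so I'd sample along that route. I'd set up at least three independent parental groups per treatment, each supplying one egg pool and a separate batch for hatching. Moving rinsed pupae into clean cages with fresh laying paper keeps mouldy diet away from the eggs.

For qPCR, I'd target DsRed or a species-specific sequence, with a standard curve, extraction blanks and a borer gene to confirm amplifiable DNA. The sterile-diet line reveals background contamination. The A. nidulans line needs its own assay to tell you whether another ingested fungus carries over too.

What gives me pause is the wipe. Copper sulfate suppresses fungal growth, but it won't reliably remove DNA or reach between overlapping eggs, so a positive pool could reflect material on the shells. Does that undermine your question? It would if you were claiming transmission inside the egg. But fungus that a mother leaves on the shell and her larvae acquire has still reached the next generation, and you are already testing those larvae.

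I'd therefore put most weight on the offspring, moving them off the shells at hatching and sampling after several moults, when leftover DNA should be negligible. The tag also lets you look for red hyphae in dissected guts, against control autofluorescence, and recover live fluorescent colonies by plating.

Positive pools won't give a transmission rate, since one egg in 150 could supply the signal, so score individual larvae for that. If only the eggs are positive, you have carriage without evidence of establishment. If offspring from independent exposed groups carry the tagged fungus and the controls don't, you can conclude that it passes to the next generation, either in or on the eggs.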